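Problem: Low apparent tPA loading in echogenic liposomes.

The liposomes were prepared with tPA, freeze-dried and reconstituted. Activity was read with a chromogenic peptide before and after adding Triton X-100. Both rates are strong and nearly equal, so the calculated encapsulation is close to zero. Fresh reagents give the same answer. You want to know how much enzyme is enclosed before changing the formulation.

Block accessible tPA with PAI-1 and measure the activity that survives. In these liposomes, enclosed enzyme can cleave small peptides without lysis, so your comparison can count it as external. It remains shielded from PAI-1, which is a protein.

Prepare equal-volume tubes with buffer (A), PAI-1 (B), Triton (C), or both (D). Apply 0.5% Triton first, then active PAI-1 at a two- to fourfold molar excess over total tPA, each for five minutes at room temperature. Dilute into the linear range and read blank-corrected initial slopes at 405 nm.

**The enclosed percentage of active tPA is 100 × B/A.** Activity that persists in B and disappears in D is your measurement, even though it resembles failed inhibition. Report 100 × D/C as background. Confirm that free tPA is almost fully inhibited and that extra PAI-1 leaves B unchanged.

Results vary between labs, so compare C with A after correcting C for Triton's effect on free tPA. If it is clearly higher, use 100 × [1 − (A − B)/C] with that corrected value.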